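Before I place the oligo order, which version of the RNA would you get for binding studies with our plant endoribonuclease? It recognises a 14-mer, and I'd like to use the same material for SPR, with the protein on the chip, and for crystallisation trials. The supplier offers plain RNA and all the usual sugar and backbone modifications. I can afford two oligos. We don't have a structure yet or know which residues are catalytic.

I'd order the 14-mer with a single 2'-deoxy substitution at the nucleotide just 5' of the cleaved bond, plus the plain RNA. That substitution blocks enzymes that use the 2'-hydroxyl as their nucleophile, while plain RNA provides your activity control. Get both HPLC purified and unlabelled, at about 1 µmol scale for crystallisation.

Metal-dependent enzymes may still cut the deoxy version, but calcium or EDTA will often let you use either oligo intact. If you don't know the cleavage position, order the plain RNA first, map the products by mass spectrometry and test EDTA before choosing the second.

Before setting trays, incubate the complex for several days at crystallisation concentrations and check it on a denaturing gel, since surviving an SPR injection is a much easier test.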